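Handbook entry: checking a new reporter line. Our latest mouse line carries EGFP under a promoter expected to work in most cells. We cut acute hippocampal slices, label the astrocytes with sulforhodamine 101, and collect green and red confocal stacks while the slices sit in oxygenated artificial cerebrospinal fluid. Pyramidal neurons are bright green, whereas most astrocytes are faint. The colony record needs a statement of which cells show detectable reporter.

1. Check the preparation. Aldehyde fixation can leave expressing astrocytes poorly stained by anti-GFP despite bright neurons, which calls for comparing heat-retrieved and unheated sections. These slices are alive and show GFP's own fluorescence, so proceed without retrieval.
2. Image transgene-negative slices with identical settings, because autofluorescence determines the threshold.
3. Score both cell types at matched depths, since deeper cells look dimmer, using enough sensitivity for faint astrocytes.
4. Record each type's positive fraction and report the stronger neuronal fluorescence as observed, because no antibody binding was involved.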